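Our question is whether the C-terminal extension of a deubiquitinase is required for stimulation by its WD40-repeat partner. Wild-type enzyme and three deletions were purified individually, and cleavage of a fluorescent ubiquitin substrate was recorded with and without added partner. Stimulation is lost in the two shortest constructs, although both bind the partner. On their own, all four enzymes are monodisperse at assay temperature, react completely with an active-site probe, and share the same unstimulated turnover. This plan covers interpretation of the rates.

The analysis will use the existing mixed preparations. Loss of activity despite binding can be an artifact when a shortened enzyme depends on its partner to keep it from aggregating as it is made. In that situation a good wild-type control offers no reassurance, and the deletions themselves have to be co-expressed with the partner. Here, however, each deletion made alone is unaggregated, has a full complement of working active sites, and turns over normally. There is no damaged population for co-expression to rescue.

We will subtract the partner-only background and express initial rates per mole of enzyme. For each construct, we will plot rate against partner concentration, extending the range well above its dissociation constant so that weak binding cannot pass for failed stimulation. Fold stimulation will be the rate at saturating partner divided by the rate without partner, with uncertainty estimated from independent preparations.

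A ratio near one at saturation will be read as showing that the missing segment is needed for stimulation in vitro, though unnecessary for basal catalysis.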